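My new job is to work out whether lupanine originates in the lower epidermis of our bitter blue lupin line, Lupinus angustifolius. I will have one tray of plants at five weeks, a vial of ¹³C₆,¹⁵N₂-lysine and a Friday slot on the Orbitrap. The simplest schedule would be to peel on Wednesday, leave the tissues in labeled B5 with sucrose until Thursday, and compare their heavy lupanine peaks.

What would I conclude from a missing peak? Very little, since peeled lower epidermis of this species keeps hardly any alkaloid after six hours in that medium. The evidence covers just one bitter cultivar and does not settle the mechanism, but I should expect ours to behave similarly. I could end up rejecting the very tissue that does the work.

So the forceps come last. I will keep petioles in 5 mM heavy lysine in water, with plain lysine for controls, and pull replicate leaves at 0, 6, 10, 18 and 24 hours. Each gets peeled, and both parts get frozen separately on the spot.

On Friday I need heavy and light lupanine, plus heavy lysine to assess supply. I expect the peel to be ahead from about hour 10. That could still reflect quick import, so I also need fresh-frozen fractions for biosynthetic gene qPCR, and 6- and 10-hour leaves for mass spectrometry imaging.

I cannot claim this outperforms feeding peels, but it works for lupanine. I will set up whole leaves on Wednesday.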